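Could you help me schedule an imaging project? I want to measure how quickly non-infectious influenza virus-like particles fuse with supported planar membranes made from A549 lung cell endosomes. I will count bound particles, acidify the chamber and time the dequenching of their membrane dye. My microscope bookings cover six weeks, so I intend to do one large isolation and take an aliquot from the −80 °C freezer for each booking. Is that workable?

Those thawed aliquots have to become working membranes, and that is the weak point. HEK293T endosomes frozen at −80 °C give malformed membranes that bind Lassa pseudovirions normally but no longer support lipid mixing, so a binding check misses the damage. Your pairing may differ, but don't assume it is safe. Refrigerated HEK293T stock lasts two weeks, losing about a quarter of its fusion activity. Establish your own window by inspecting membranes and measuring untreated fusion at every booking. Keep your endosomes at 4 °C, and schedule at least three isolations.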